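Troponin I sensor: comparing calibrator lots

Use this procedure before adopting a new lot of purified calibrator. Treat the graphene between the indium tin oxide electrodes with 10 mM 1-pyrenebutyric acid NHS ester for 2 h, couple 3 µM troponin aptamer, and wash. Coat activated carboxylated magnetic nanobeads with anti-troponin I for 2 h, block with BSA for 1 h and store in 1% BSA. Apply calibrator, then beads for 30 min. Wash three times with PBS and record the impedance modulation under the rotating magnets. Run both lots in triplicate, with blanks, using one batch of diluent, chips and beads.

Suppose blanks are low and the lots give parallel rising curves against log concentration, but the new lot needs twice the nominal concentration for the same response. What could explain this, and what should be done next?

The aptamer captures troponin I on the graphene, and antibody-coated beads bind the captured protein. The rotating magnets move these tethered beads and modulate the impedance, so the response follows the amount of troponin the sensor can recognise. If a calibrator contains a fixed fraction of its stated activity, its curve shifts sideways on a log axis without changing shape.

Could troponin alone, or beads sticking to it nonspecifically, be producing the signal without a true sandwich? Low blanks do not exclude that, since they contain no troponin. However, both lots meet the same chips, beads and diluent, so equal amounts of equivalent protein should respond equally by either route. A twofold shift still requires a difference between the calibrators.

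The new lot, as prepared, therefore has about half the assay-reactive troponin per nominal unit. Likely explanations are a different value assignment, a reconstitution or dilution error, or loss through adsorption, aggregation or degradation.

Check both certificates for the stated concentration, protein form and reconstitution volume, then repeat with fresh vials and independent dilutions. Include a reference material or established controls to establish which lot is off its label. If the shift disappears, attribute it to the earlier vial or preparation. If it persists and the old lot is on target, replace the new lot or assign it a verified value, about half its nominal concentration, before use.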